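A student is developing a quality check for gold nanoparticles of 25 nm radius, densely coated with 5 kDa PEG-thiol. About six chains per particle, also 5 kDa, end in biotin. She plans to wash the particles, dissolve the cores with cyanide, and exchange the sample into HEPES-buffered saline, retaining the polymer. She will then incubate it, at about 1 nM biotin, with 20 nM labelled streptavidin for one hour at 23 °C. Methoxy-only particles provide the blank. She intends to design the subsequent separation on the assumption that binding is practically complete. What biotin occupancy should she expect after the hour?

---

Streptavidin is in twentyfold excess, so binding should be close to first order. Even if the polymer slows association to a conservative 100,000 per molar per second, 20 nM gives a half-time of about six minutes, and an hour covers ten half-times. Dissociation should be slight over that period. The issue is whether anything accompanying the biotin upsets this estimate.

The methoxy PEG is retained too. Each particle has about 7,900 square nanometres of surface, so one or two chains per square nanometre means roughly 8,000 to 16,000 chains. At 1 nM biotin, total PEG is therefore around 1 to 3 µM, or about 0.001% by weight. That is far too dilute for crowding or increased viscosity, and any weak association with streptavidin should compete poorly with biotin. The brush could hide biotin on an intact particle, but it disappears with the core.

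Cyanide dissolution produces roughly 0.6 mM dicyanoaurate at the equivalent dilution, in an alkaline solution. Both the gold complex and excess cyanide are small, however, and the exchange removes them before they meet the protein. Biotin's ring system should survive the treatment. Released thiols may form disulfides, but a biotin chain would almost always pair with a methoxy chain, giving a 10 kDa polymer with one accessible biotin. The conservative rate allows for that.

The PEG tether can also weaken binding and hinder neighbouring sites on streptavidin. With twenty tetramers per biotin, few will need to hold two chains, and even a dissociation constant as poor as 1 nM would leave at least 95% bound.

She can expect, with good confidence, practically complete occupancy, above 95% and probably around 99%, and can design the separation as planned.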